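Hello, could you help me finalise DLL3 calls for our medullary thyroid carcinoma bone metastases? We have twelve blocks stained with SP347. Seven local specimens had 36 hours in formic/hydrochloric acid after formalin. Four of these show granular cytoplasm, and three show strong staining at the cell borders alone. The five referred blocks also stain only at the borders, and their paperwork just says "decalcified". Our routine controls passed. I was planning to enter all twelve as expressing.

Enter only the four granular cases for now. Long exposure to that acid mixture can produce membrane staining in DLL3-negative cells, so staining that survives processing is not necessarily real. Your controls skipped the acid and cannot show this.

First, report the three local border-only cases as "indeterminate, possible decalcification artefact". They are not established negatives, as acid also weakens true signal.

Second, hold the five referrals while you obtain their decalcifier composition and timing. Prolonged strong acid puts them in the same category. Brief exposure or EDTA would need its own validation, because the limited cell-line evidence covers neither.

Third, resolve the held cases on undecalcified or validated, gently decalcified tumour, preferably from the same deposit.

Finally, consider formic acid/sodium formate at pH 2.2 for future specimens. Process replicate negative, low and higher expressers for your actual times, alongside material given only 24 hours in neutral buffered formalin. Have two readers confirm that negatives stay negative, low expressers remain visible, localisation holds and score shifts resemble replicate and reader variation.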